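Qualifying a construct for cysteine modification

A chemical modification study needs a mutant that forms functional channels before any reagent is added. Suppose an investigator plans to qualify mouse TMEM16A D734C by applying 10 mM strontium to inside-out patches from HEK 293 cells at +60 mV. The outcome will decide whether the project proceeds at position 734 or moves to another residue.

Strontium would wrongly disqualify this construct. D734C yields no current at that concentration, yet millimolar cadmium activates it robustly, despite being roughly a thousandfold less potent than calcium on the normal channel. The response does not depend on the introduced cysteine, because D734A and D734R share it. The appropriate test is to superfuse the cytoplasmic face at +60 mV with 10 mM CdCl₂ in chelator-free 140 mM NaCl and 10 mM HEPES, pH 7.2. When this evokes a reversible current that untransfected patches lack, accept the construct as functional and proceed at position 734.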